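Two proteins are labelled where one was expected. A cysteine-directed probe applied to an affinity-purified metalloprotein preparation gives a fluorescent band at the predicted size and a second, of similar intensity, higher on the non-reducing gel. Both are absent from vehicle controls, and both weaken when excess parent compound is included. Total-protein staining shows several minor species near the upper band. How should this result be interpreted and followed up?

The upper band is most likely a co-purifying protein with a very reactive cysteine, since a minor species giving as much fluorescence as the target must be heavily labelled. The main alternative is a disulfide-linked form of the target, particularly if it runs near twice the predicted mass. The controls show that both signals are probe-dependent and competable, but neither identifies a protein.

The quickest test is to blot the labelled sample for the target or its tag and overlay the fluorescence. Include vehicle lanes, samples with and without 50 mM DTT, and a probe-treated mock purification. An upper immunoreactive band that collapses with DTT indicates disulfide-linked target, whereas labelling in the mock indicates a contaminant. Judge reduction by the blot, because DTT also removes disulfide-linked probes, and leave empty lanes between reduced and non-reduced samples.

For a contaminant, add size exclusion or ion exchange and relabel the fractions. For linked target, add 10 to 20 mM N-ethylmaleimide (NEM) after labelling and before SDS to prevent scrambling. If the band persists, check metal occupancy and try fresh protein.

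If yours is a rabeprazole-type probe at a zinc site, free thiols can move it to another protein during labelling. In that case, try labelling for a few minutes with 1 mM NEM already present, which caps free thiols but largely spares zinc-bound ones.

If the identity remains unclear, enrich the labelled proteins for MS, with and without competitor. Simply excising the band will identify several proteins, and the most abundant may not carry the probe. Meanwhile, quantify the two bands separately.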